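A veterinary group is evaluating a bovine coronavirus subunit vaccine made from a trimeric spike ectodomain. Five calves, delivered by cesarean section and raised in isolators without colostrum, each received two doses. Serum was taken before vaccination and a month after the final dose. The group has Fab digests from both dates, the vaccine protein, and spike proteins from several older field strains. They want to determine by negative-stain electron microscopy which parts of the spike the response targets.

The choice of antigen follows from what a Fab must do to be counted.

First, it must bind during incubation. Let p be the fraction of a given site occupied at the end of that period, which depends on Fab concentration and affinity. Second, it must remain bound once free Fab is removed. With dissociation rate k_off, elapsed time t, and no rebinding, the result is:

observed occupancy ≈ p × exp(−k_off × t).

Over 30 minutes, the survival factor is 84% at 0.0001 per second and 17% at 0.001 per second. Adding Fab can raise p but leaves that factor unchanged.

B cell activation, by contrast, benefits from avidity. A cell primed by an older strain can thus respond to a vaccine from which its Fab dissociates quickly. Where such priming has occurred, both time points should also be mapped on older antigens, where k_off may be lower.

That argument requires an earlier, related exposure. These calves were raised in isolators and, without colostrum, did not acquire maternal antibodies either. Their response was selected on the vaccine spike, so there is no reason to expect an older spike to retain it better. The vaccine antigen alone suffices, and the standard procedure follows.

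1. To bring p toward equilibrium, incubate about 500 µg of Fab/Fc digest from each date separately with 10 µg of vaccine spike for 16–20 hours at room temperature.

2. To keep t small and constant, follow size exclusion with prompt staining at about 20 µg/mL on a fixed schedule.

3. To sample occupancy adequately, record 100,000–400,000 particles per complex. Count bound Fabs in side views and distinguish nearby epitopes by three-dimensional classification.

4. To attribute binding to vaccination, compare each calf's two maps and retain the sites that emerge or strengthen.

The formula also limits the interpretation. Occupancy depends on binding strength as well as concentration, so it is not a titer, and a value of zero means only that the site went undetected.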